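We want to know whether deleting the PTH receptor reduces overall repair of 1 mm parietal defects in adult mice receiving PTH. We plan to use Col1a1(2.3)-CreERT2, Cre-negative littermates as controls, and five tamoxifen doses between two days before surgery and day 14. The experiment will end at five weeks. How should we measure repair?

With any conditional deletion, I first ask whether the measurement will lump altered tissue together with tissue that escaped. If so, the unchanged portion waters down the difference. Skull defects invite this, because new bone arises on the outer surface, at the leading edge and along the dura. The last supplies about 60% and is barely touched by SMA-CreERT2, so microCT can overlook a real knockout effect with that line.

That requires a spared compartment, however. Your driver acts broadly in osteoblasts, and deleting this receptor with it reduces bone at all three sites. Those losses add together, and microCT can detect them.

Go ahead with ordinary microCT bone volume as your primary outcome. Use the same region, scan settings and threshold for every animal, and compare genotypes at five weeks, with one value per mouse.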